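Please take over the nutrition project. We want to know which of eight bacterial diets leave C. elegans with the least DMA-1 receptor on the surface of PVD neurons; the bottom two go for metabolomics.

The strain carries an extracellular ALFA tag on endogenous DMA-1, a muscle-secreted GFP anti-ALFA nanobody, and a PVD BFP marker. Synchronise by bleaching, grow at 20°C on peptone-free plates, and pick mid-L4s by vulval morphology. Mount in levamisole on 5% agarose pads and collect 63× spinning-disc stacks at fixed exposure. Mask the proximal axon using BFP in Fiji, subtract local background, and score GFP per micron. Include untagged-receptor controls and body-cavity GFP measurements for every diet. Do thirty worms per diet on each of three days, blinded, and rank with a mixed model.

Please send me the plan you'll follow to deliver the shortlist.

The ranking depends on where the nanobody sits when it is imaged. Secreted nanobody first meets DMA-1 at the cell surface, but ALFA binding is extremely tight, with a lifetime of roughly hours, whereas receptor endocytosis can take minutes. The label therefore follows the receptor inside. GFP is only partly quenched in early endosomes, and labelling continues throughout development, so fluorescence includes both surface receptor and recently internalised material.

That distinction matters particularly in the proximal axon. DMA-1 functions mainly in PVD dendrites, and receptor straying into the initial axon is expected to be cleared by endocytosis. As a rough illustration, five minutes on the surface followed by thirty minutes of visibility inside would make about 85% of the signal internal. A diet that slowed uptake could then reduce vesicular fluorescence while increasing surface receptor. The BFP mask cannot separate these pools, because the axon's width is close to the optical resolution.

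Other concerns are better covered. Diet could alter nanobody secretion, but body-cavity measurements should reveal a shortage, and untagged controls address nonspecific uptake and autofluorescence. Vulval staging limits differences in developmental age, while peptone-free plates restrict bacterial growth. None of those controls detects internalised nanobody that entered specifically on DMA-1. Moving to the dendrites should improve the surface contribution considerably, although endosomes occur there too.

The original measurement carries a high risk of ranking receptor uptake, though whether that would change the bottom two diets is uncertain. The plan will retain the culture, controls and analysis, with two changes. First, score diffuse GFP per micron along matched higher-order dendrites, excluding bright vesicular puncta. Second, check the lowest three or four diets in tagged animals lacking the secreted nanobody, injecting fluorescent nanobody into the body cavity and imaging promptly under chilled conditions to limit uptake. The two diets confirmed lowest by this surface measurement will go for metabolomics.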